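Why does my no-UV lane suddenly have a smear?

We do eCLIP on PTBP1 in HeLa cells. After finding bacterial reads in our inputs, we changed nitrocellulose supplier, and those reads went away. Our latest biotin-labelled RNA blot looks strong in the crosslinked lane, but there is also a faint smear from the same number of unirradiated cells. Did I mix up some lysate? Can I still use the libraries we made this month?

Suspect the new membrane before your pipetting. Free RNA is supposed to pass through nitrocellulose, yet some sticks, depending on the product. Carrying foreign RNA and retaining sample RNA are separate faults, so curing one can worsen the other.

Split a labelled UV and no-UV pair across the old and new membranes. Quantify the area you normally cut, using the same unsaturated exposure and subtracting local background. For each membrane, calculate UV signal divided by no-UV signal. A ratio around twelve means about 8% is UV-independent, which is unremarkable. Below about five deserves attention, although that is no validated cutoff. If the no-UV signal drops on the old product, the membrane is the likely cause.

Keep your libraries, because visible background often barely changes eCLIP enrichment. To check, prepare libraries on both products, with replicates. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNAs. If the membranes agree about as well as replicates on one membrane, carry on. The evidence for this reassurance is limited and may not apply without input normalization.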